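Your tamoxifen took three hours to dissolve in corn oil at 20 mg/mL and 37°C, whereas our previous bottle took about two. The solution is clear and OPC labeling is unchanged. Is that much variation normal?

Yes, that much variation is normal. Tamoxifen dissolves slowly in corn oil, and two or three hours at 37°C are both ordinary for 20 mg/mL. Many protocols simply leave it shaking overnight. A clear solution and unchanged OPC labeling are the two checks that matter, so carry on with the same dose and schedule.

The likeliest difference between bottles is crystal size or clumping, since coarser powder exposes less surface to the oil. Batch volume, tube shape, the starting temperature of the oil and how well it moves on the shaker can also account for an extra hour. None of these changes the concentration once everything has dissolved.

To speed up the next batch, warm the oil first, break up any lumps, and vortex as soon as the powder goes in. Use a foil-wrapped tube with enough headspace for the oil to move, and keep it rotating or shaking at 37°C. Powder tends to pack into the tip of a conical tube, so vortex again every half hour or so. A few minutes in a bath sonicator helps with stubborn grains. Let the bottle reach room temperature before opening it, because condensation encourages clumping, and weigh it in a suitable hood.

Keep the solution dark, and either use it within a few days at 4°C or freeze single-use aliquots at -20°C for a few weeks. Before injecting, warm it, mix it and hold it up to the light, since crystals that form in the cold can block the needle and lower the delivered dose. I'd only remake a batch if it stayed cloudy or gritty after overnight mixing, or had a precipitate that wouldn't clear on warming.

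For this bottle, write three hours on the label and record the lot number. If you inject in the morning, making it the afternoon before saves the wait.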